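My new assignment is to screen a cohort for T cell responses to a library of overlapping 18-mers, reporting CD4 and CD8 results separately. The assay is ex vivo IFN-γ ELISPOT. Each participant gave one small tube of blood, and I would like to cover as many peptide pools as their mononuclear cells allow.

Above all, I should separate once with anti-CD8 beads and plate the captured cells, beads included. Without added presenting cells, they roughly match a CD4-depleted preparation, and the leftovers supply my CD4 assay. Two depletions would take double the blood.

I will use each peptide at 3.3 µg/ml for CD8 cells and 0.33 µg/ml for the unbound CD4 cells. Either bead capture or the higher dose may cut CD4 spots about threefold. The evidence is sparse, so I will check the doses and CD8 equivalence in known responders first.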